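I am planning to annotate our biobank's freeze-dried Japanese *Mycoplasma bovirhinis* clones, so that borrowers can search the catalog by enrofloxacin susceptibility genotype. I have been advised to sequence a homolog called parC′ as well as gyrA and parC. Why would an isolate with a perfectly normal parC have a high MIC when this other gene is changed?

ParC′ probably serves as an alternative subunit of topoisomerase IV, one of the drug's targets, although its substitution could instead mark lineages carrying another determinant. The pattern holds in Japanese isolates either way. A GyrA Ser83 change with a ParC′ Ser80 change goes with high enrofloxacin MICs even when ParC is normal, and a two-gene catalog would omit about half of the double mutants.

Amplify and sequence the three genes separately for every clone. Enter "predicted low susceptibility" wherever altered GyrA Ser83 accompanies altered Ser80 in either ParC or ParC′.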